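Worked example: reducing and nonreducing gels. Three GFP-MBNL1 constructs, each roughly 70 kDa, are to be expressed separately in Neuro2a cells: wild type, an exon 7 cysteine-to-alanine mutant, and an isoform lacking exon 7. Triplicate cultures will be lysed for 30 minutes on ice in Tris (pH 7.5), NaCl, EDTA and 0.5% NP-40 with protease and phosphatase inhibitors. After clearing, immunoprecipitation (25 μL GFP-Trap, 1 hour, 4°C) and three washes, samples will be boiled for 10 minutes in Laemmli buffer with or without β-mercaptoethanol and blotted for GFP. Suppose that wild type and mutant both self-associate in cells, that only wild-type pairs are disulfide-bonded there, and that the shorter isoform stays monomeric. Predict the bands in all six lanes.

I'll begin with what survives the sample buffer. Boiling in SDS separates noncovalent partners but leaves disulfides intact unless a reductant is present. The mutant can therefore associate perfectly well in cells and still run as a monomer, while a disulfide-bonded wild-type pair travels at about twice the mass. Nothing in the lysis buffer should efficiently reduce that existing bond.

I do wonder whether capture could create new bonds, since the beads concentrate the protein and there is no alkylating agent. That would matter if I were using the blot to prove that the disulfide existed in cells, but here that is given. Additional oxidation of the exon 7 cysteine would only strengthen a band I already expect.

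To change the pattern, other cysteines would have to link the mutant or the shorter isoform. MBNL1 has zinc-finger cysteines, which EDTA or denaturation could expose. However, an appreciable fraction would need to react between molecules, in competition with nearby cysteines in the same chain. Capture is cold and fairly brief, and SDS disperses the proteins during elution. A trace of larger material on a long exposure is possible, but I wouldn't expect a prominent dimer band from that route.

Without β-mercaptoethanol, I predict that wild type will show a band near 140 kDa plus a band near 70 kDa from any unlinked molecules, while the cysteine mutant and the isoform lacking exon 7 will each show one band near 70 kDa. With β-mercaptoethanol, all three lanes will show a single band near 70 kDa, with the wild-type monomer gaining the signal lost from its dimer. The shorter isoform may run marginally faster in both conditions. The mutant and shorter isoform will otherwise look alike, even though only the mutant self-associates in cells.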